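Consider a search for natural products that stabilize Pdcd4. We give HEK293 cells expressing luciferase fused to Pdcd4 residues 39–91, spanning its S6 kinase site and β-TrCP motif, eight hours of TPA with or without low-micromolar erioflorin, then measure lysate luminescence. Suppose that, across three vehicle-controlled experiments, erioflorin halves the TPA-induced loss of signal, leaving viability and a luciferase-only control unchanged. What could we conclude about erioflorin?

We could conclude that erioflorin partly protects the Pdcd4 reporter from TPA-induced degradation, making it a good hit in our search for Pdcd4 stabilizers. The effect repeats across three experiments, and the unchanged viability and luciferase-only signal argue against differences in cell number, general expression or luciferase activity. The protection therefore depends on the Pdcd4 sequence.

We might wonder whether so short a fragment can speak for the whole protein. However, residues 39–91 carry the very elements that govern its destruction after TPA: S6 kinase phosphorylates this region, allowing β-TrCP to bind and mark the protein for the proteasome. The loss of signal with TPA indicates that this switch works in the fusion. For the rescue to be an artifact, erioflorin would have to act on something peculiar to the construct, and the obvious candidate, luciferase, is unaffected.

We would therefore advance erioflorin as an inhibitor of Pdcd4 turnover at low-micromolar concentrations, with follow-up on the endogenous protein to establish whether it blocks phosphorylation, β-TrCP recognition or a later step.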